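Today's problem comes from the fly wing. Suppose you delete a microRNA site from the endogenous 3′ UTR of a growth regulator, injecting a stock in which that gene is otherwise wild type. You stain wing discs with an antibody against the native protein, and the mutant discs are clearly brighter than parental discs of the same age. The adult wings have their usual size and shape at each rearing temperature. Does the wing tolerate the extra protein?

Most people would compare mutant with parent and answer yes, and here they would be right. You would hesitate if the deletion sat in a fluorescent knock-in, because a tag can weaken a protein enough to hide the effects of overexpression, even in a healthy-looking stock. You would then remake the deletion in untagged flies and score those. But we detected native protein with an antibody, so these already are the untagged flies. Go ahead and report that this increase leaves wing size and shape normal under the conditions tested.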